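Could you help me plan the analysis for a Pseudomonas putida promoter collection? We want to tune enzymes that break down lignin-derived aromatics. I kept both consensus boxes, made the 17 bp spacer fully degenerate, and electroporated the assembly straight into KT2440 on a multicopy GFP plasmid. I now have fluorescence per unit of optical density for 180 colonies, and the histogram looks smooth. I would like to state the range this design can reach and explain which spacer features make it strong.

First find out whether your colonies represent the DNA you assembled. With ideal boxes and spacing, most variants may never form a colony. The remainder can still give a smooth histogram, and further picking cannot retrieve lethal sequences. The evidence for this comes from a single E. coli vector and reporter, so it needs checking in your host. The first three steps matter most.

1. Assemble your library again alongside a low-activity version with a 15 bp spacer and a version carrying the random region without promoter boxes. Use equal DNA amounts, one batch of competent cells, and replicate assemblies.

2. Calculate survival as library colonies divided by control colonies. A shortfall larger than the variation between replicates points to selection.

3. Sequence several dozen clones from each library. Compare motif frequencies with the promoterless set, which exposes synthesis bias, and with chance, which is 1/4^k for k specified bases at a fixed position. Simply contrasting bright and dim clones hides anything both needed to survive.

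4. Remake the library with weaker translation, recloning your current best promoter as a reference. If stronger promoters now emerge, protein burden was limiting. If none do, the ceiling may still be false, because transcription or the RNA itself may cause the harm.

5. Fix each enriched motif in an otherwise random library and measure its effect. It may have saved cells by reducing transcription. The extended −10 motif, for instance, helps poor promoters but can lower output alongside consensus boxes.

If yield and composition match the controls, analyze your 180 clones with ordinary sampling statistics. Otherwise, describe the top value as the strongest recoverable in this construct, a lower bound on the true maximum. To pursue the full range, you could try repression until measurement, a single-copy construct, or an unrelated reporter. These remedies are unproven, so trust one only once yield and composition approach the controls.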